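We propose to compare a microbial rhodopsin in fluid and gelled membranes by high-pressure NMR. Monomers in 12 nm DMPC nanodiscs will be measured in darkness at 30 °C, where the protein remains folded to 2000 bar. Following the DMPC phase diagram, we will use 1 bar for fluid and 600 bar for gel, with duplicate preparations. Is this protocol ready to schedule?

Review. Pressure denaturation would be the usual objection, but the stated stability range disposes of it. My concern is that the two states are defined by a standard whose composition differs from the sample's. Any such standard quietly attributes its own properties to the thing being measured. RNA researchers face this when they estimate methylation from copying errors: a scale built on short synthetic strands can read too low on native RNA, possibly because it folds.

Here the standard is protein-free DMPC, while much of the sample's lipid lies close to a rhodopsin. If that lipid orders reluctantly, both conditions could be fluid, and similar spectra would be mistaken for insensitivity to membrane phase.

Even one small β-barrel in a 10 nm DMPC disc raises the gelation pressure by 600–650 bar, as if the lipid melted 10 °C lower. Simulations suggest that its two closest shells remain largely disordered beyond the transition. Another protein and disc size may give a different offset, even in sign, so I request a calibration before scheduling. Collect proton spectra of loaded and empty discs every 100 bar to 2000 bar, with 15 minutes' equilibration. Find the sigmoidal inflection in acyl-chain intensity, and check that warming raises it. Then choose working pressures on either side of the loaded discs' transition.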